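When does a negative result say more about the medium than the molecule? Tuberculosis strains with one faulty methionine-making enzyme seem only modestly sensitive to sulfonamides in standard broth. Add vitamin B12, which they probably meet in host cells, and their backup enzyme is repressed, leaving them far more vulnerable.

In adenine-requiring yeast, a protease installed to destroy tagged mitochondrial proteins appears useless while adenine is plentiful. For unknown reasons, it works once adenine runs short. The two cases share a pattern: an undemanding culture conceals a real effect.

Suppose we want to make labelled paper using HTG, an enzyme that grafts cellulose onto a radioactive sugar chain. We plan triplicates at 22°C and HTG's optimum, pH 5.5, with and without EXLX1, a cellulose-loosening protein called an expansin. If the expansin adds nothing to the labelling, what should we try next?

This plan auditions a helper where the enzyme is already at its best. Help tends to register only when the step it eases is limiting, and favourable conditions can remove that limit. Like the broth or the abundant adenine, optimal pH could make us discard something that works. HTG may loosen cellulose for itself there, though that explanation is untested.

Before changing proteins, change the pH. EXLX1's stimulation of HTG is insignificant at 5.5, strongest at 4.5 and moderate at 6–6.8. The evidence is limited, so run all of 4.5, 5.5, 6.0 and 6.8 in triplicate, giving 20 mg of paper either 0.4 µg expansin or matched buffer. Keep incorporation linear and subtract inactivated-enzyme blanks. Then compare rate differences as well as ratios, since a large fold gain on a feeble baseline may label very little paper.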